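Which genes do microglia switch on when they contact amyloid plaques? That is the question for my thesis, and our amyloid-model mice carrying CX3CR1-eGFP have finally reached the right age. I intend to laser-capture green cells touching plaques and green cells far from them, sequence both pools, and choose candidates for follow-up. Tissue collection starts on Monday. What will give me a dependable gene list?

Your list depends on Monday's preparation. Directly frozen brains usually fluoresce too weakly for confident picking, and fixation costs RNA. Leave out the fixative and perfuse 20 ml of phosphate-buffered saline (PBS), followed by 20 ml of PBS containing 20% sucrose. Soak each brain overnight in chilled 30% sucrose in PBS before freezing in isopentane at −40 °C. Bright microglia should then stay recognizable after ethanol and xylene, with RNA integrity numbers above 8 attainable. This rests on one laboratory's work, so verify visibility and RNA quality on a dried slide before collecting the remaining mice.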